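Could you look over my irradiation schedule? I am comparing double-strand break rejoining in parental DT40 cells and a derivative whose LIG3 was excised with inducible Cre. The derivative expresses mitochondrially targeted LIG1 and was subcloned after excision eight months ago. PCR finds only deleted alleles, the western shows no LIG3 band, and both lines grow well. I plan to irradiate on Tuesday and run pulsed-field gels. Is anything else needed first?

Eight months of growth since excision settles the timing. Any LIG3 made before deletion has long since been diluted away, and the mitochondrial ligase keeps the clone alive. Accept your PCR and western, and go ahead on Tuesday.

Scheduling gets difficult in freshly induced cultures. There, extracts lose ligation activity by days 2 to 3 with the band still present, and unrescued cells enter apoptosis around day 4. One then picks the day by plasmid end joining in whole-cell extracts, which chiefly reflects LIG3 even though intact cells also repair with LIG1 and LIG4. Labs report mixed results on that lag, so check it with daily extracts and blots if you ever return to acute deletion. Your clone has no depletion left to track.

Irradiate both lines on ice during exponential growth, return them to warm medium, and sample immediately and over several hours. Subtract the unirradiated background, normalize to time zero, and repeat with independent cultures. Normal rejoining would be unsurprising, because LIG4 handles most of these breaks.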